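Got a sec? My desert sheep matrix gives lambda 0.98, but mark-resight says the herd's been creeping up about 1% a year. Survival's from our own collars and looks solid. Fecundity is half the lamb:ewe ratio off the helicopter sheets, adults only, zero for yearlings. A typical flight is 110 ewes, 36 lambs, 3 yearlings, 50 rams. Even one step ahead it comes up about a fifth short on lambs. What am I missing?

Your yearlings, probably of both sexes, are almost certainly being counted as ewes. Three yearlings from 36 lambs implies about 8% survival, which hardly fits a growing herd, and they're hard to pick out from a helicopter. Your ratio is therefore already diluted by nonbreeders, and giving yearlings zero fecundity discounts them again.

If 70% of lambs survive, you'd expect about 25 yearlings, leaving 22 unaccounted for. That would make only 88 of your 110 ewes adults, which matches your missing fifth.

Since the hidden share varies between flights, pool ewes and all yearlings: R = 36/113, or 0.32. Then calculate female lambs as 0.5 × R × (adult ewes + 2 × yearling ewes), all at the same census. The doubling restores the yearling rams in your denominator and doesn't imply that yearlings breed. For lamb, yearling and adult stages counted at flight time, the top row is [R × lamb survival, 0.5 × R × yearling survival, 0.5 × R × adult survival], since this year's lambs are next year's yearlings. That should add around 0.03 to lambda.

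For a quick check, rerun the one-step prediction. The 2 assumes flights encounter both yearling sexes equally. If a ground classification with scopes shows otherwise, use one plus the yearling rams per yearling ewe.

If lambs still come up short, check that you aren't applying mortality from before the flight to lambs counted alive on it. I wouldn't tune to exactly 1.01, since the intervals on the two growth rates probably overlap.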